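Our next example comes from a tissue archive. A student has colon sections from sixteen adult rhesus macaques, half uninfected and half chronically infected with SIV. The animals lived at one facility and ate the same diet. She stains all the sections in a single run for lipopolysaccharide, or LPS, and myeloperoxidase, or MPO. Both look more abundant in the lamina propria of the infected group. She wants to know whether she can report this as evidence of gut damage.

Recall when these markers mislead us. It happens when we judge one species by another's normal values. Healthy African green monkeys have more colonic LPS and MPO than healthy rhesus, even matching some chronically infected rhesus, yet their epithelium is whole and their peripheral nodes are almost free of LPS. Comparing those species requires separate baselines, epithelial measurements and evidence of spread.

Now look at her animals. Every one is a rhesus, and her uninfected group supplies the right baseline, with housing, diet and staining matched. Within rhesus, increases in these markers are useful signs of damage.

So she should go ahead in the usual way. For each marker, she photographs about nine to twelve fields at 200×, calculates 100 times positive area divided by tissue area, and averages the fields to get one value per animal. Then she compares the groups. If the increase stands clear of the variation between animals, she can report it as evidence of microbial entry and inflammation associated with a damaged gut barrier.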